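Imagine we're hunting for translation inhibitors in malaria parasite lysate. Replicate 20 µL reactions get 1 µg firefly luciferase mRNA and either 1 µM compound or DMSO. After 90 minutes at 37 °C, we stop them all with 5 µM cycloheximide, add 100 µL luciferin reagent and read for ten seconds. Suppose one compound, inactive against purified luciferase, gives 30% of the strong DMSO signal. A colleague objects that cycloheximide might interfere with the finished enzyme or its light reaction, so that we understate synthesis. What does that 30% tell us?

The light reports how much active luciferase accumulated during the 90 minutes, so the objection turns on whether cycloheximide changes the light obtained from each finished molecule. Cycloheximide blocks elongation by binding the large subunit of the eukaryotic ribosome. Completed luciferase needs only luciferin, ATP, magnesium and oxygen, and there is no reason to expect appreciable inhibition at 5 µM, still less at the roughly 0.8 µM remaining after reagent addition.

Even if some interference occurred, both reactions receive the same amount. Halving the light from each would turn 100 and 30 into 50 and 15, leaving the ratio unchanged. To distort the comparison, cycloheximide would have to act differently in the presence of the test compound, or push the readings towards background. Nothing suggests the former, and the strong DMSO signal argues against the latter. Chains stalled by the stop are unfinished products and are reasonably excluded from both readings.

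A separate possibility is that the compound lowers the yield indirectly, by accelerating mRNA decay, depleting the energy supply or impairing folding of new enzyme. Its inactivity against purified luciferase excludes direct interference with the readout but does not test those routes. They would have to be substantial at only 1 µM to explain the whole loss, and are matters for follow-up of the mechanism.

The 30% therefore means that the treated lysate made about 30% as much active luciferase as the control, or about 70% inhibition at 1 µM over this incubation. The cycloheximide stop does not undermine that reading. The compound is a credible translation inhibitor hit that merits a dose response, although this single measurement does not identify its target.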